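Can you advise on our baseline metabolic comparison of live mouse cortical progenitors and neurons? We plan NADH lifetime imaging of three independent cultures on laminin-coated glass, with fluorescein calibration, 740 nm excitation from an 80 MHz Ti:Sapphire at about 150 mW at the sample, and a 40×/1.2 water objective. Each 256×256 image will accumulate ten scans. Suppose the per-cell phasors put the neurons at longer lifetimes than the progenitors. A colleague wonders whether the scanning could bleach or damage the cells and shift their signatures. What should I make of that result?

I would expect longer NADH lifetimes in neurons if they are more oxidative, so I need to ask what else could produce them. Glass and laminin contribute little fluorescence within cells, fluorescein stays in the calibration sample, and immersion water absorbs little at 740 nm. Medium fluorescence should be a modest shared background.

The light worries me much more. Live NADH imaging typically uses roughly 5 to 15 mW at the sample. At 150 mW, two-photon excitation is roughly 100 to 900 times greater, and higher-order damage rises faster still. Through a 1.2 NA objective, I would expect bleaching, oxidative injury and possibly outright ablation within those ten scans. Losing NADH and generating fluorescent photoproducts both move phasors. Identical exposure would not cancel this, because the cell types differ in mitochondria and antioxidant capacity.

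I think your colleague is right, and I would not interpret this result as baseline metabolism, even though its direction looks plausible. I would confirm that 150 mW is really measured after the objective, then repeat on unexposed cultures at about 5 to 10 mW. The difference becomes credible if intensity, morphology and phasors stay stable from first scan to last and the separation survives halving the power.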